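**Planning antiterminator experiments**

A cell biologist would naturally assume that mutating two residues in a lipid-binding pocket tests lipid binding. In the scaffold protein TKS5, however, one of the standard pair disrupts association with a membrane protein. The double mutant leaves endosomes, and lipids get too much credit.

Similarly, disabling a secretory protein's export motif with acidic residues can prevent sugar attachment at an intact neighbouring site in cell-free translation, possibly through poorer enzyme recognition. Both mutants carry an unadvertised second defect.

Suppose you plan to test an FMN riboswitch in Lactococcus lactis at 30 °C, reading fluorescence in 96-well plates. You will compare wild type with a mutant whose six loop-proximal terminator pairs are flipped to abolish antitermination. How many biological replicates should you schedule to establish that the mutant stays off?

Replication cannot separate two effects of one edit. These flips target the antiterminator but also rebuild the terminator, whose function is merely assumed. Whereas the TKS5 defect inflates a role, a leak here would obscure one, giving reproducibly high expression.

Four loop-end flips can impair a purine switch's terminator despite conserved pairing, GC content and U-tract. The cause is unknown, and the FMN limit must be measured before you fix replicate numbers.

1. Add flips one pair at a time from each end of the shared segment.
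2. For wild type and each mutant, also delete the aptamer and upstream antiterminator strand.
3. In a pilot, divide each deletion construct's fluorescence by that of a terminator-free reporter, subtracting background from both.
4. Use the pilot's scatter to choose enough replicates to detect a meaningful leak.
5. Spend them on the smallest locked-off mutants with near-normal termination.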